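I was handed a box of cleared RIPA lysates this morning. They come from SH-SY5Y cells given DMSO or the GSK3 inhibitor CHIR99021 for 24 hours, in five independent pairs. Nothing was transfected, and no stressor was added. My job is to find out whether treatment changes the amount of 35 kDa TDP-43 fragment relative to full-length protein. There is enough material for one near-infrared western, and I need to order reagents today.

My reflex is Proteintech 10782-2-AP, since its immunogen overlaps the fragment. But it can show full-length protein while missing the basal fragment, so I could overlook a drop of more than half. I'll order Abcam ab57105 and use it at 1:1,000 overnight at 4°C, with an anti-mouse secondary. I'll locate the fragment in an overexposed view, then calculate fragment/full-length from unsaturated, background-subtracted signals. Labs differ on these antibodies, so I must check that my DMSO fragment would stay measurable below half strength. If it's absent, I'll question the antibody first.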